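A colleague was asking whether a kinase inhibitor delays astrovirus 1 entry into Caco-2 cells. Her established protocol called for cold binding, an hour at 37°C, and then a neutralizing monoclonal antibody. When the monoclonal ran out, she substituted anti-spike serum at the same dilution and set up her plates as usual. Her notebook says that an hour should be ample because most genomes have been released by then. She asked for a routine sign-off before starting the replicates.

The replicates should wait, because changing the antibody means the interval needs recalibrating. Genome release offers no assurance here. Although it follows uptake and is half complete in under an hour, apparent escape from antibody can lag well behind. Expect half-escape at roughly one hour with a monoclonal and perhaps two with serum. Her controls may therefore have too few foci to show a delay clearly.

She should settle on one serum dilution, exposure time and temperature, then stop vehicle-treated wells after 0, 30, 60, 120, 180 and 240 minutes, continuing if counts still climb. The zero point should be essentially blank. A monoclonal can achieve that, but she must verify it for the new serum. Dividing each count by its no-antibody counterpart gives the escaped fraction, and interpolating between points on either side of 0.5 gives her new interval. She can then compare inhibitor and vehicle there, each with its own denominator, looking for a lower fraction.

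Too few reagents have been characterized to say that sera always double the time. Two hours is a sensible fallback, but her own curve should decide.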